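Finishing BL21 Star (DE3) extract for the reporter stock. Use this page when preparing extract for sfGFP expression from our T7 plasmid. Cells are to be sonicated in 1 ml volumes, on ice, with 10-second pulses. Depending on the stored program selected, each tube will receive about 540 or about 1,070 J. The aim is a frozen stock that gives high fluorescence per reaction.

1. Record the joules delivered to each tube, because energy determines the finishing steps. The familiar rule that this strain needs no run-off incubation fails when lysate is over-sonicated.
2. Clarify the lysate to remove unbroken cells and bulk debris, keeping tubes from the two programs separate.
3. At about 540 J/ml, aliquot and freeze now. This extract generally performs well without further treatment.
4. At about 1,070 J/ml, perform run-off by holding the clarified lysate at 37°C for 1 hour. Do not omit this for fear of more heat, since these batches make more protein after run-off.
5. Centrifuge the incubated lysate at 12,000 RCF for 10 minutes at 4°C and freeze the supernatant. The spin might account for the benefit by itself, but doing both steps covers either possibility.
6. Label treated batches as salvaged, because they have not been shown to regain full activity.
7. Choose the 540 J program whenever you start a fresh prep, and reserve run-off for tubes that get the higher dose.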